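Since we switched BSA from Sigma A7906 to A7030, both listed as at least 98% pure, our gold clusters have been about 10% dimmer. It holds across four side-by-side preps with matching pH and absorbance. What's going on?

My best bet is fatty acid content. A7030 is a fatty acid-free grade and A7906 isn't, and the 98% refers only to protein purity. Bound fatty acids modestly raise the quantum yield, possibly by making the clusters' surroundings more rigid or less polar. Ordinary lot variation could also give 10%.

To test it, split a fresh A7030 batch right after synthesis and add zero, one, two and six equivalents of palmitic acid, keeping ethanol constant. Six equivalents is 62 µL of a 15 mg/mL ethanol stock per 40 mg BSA. Compare with A7906 clusters of equal age. Recovery points to fatty acids, and the top dose may even beat A7906. Otherwise, try a second lot of A7030.

If you just want the brightness back, return to A7906 and reserve one lot. If the emission peak is unchanged, staying with A7030 is also fine, provided you redo any calibrations.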